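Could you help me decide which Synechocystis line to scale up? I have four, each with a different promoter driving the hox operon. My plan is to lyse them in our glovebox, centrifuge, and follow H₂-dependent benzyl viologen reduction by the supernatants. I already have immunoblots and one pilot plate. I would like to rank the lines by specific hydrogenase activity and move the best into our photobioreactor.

Before ranking anything, desalt each supernatant anaerobically and add reduced glutathione. A glovebox alone may not preserve activity. Untreated extracts can show about half the attainable rate and stall early, so your winner might simply be the least inhibited preparation.

Wash a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Apply 0.5 mL of sample and recover the protein in about 2.5 mL. Quantify it, then adjust to 0.5 mg/mL with fresh reduced glutathione at a final 2.5 mM.

Combine one part with ten parts H₂-equilibrated buffer at 30°C, for 1 mM benzyl viologen, and read at 545 nm for about 200 minutes. Rank the lines by their steepest blank-corrected 30-minute slope per milligram, and see whether the order holds at 120–150 minutes.

The benefit varies between extracts, so check one lysate untreated, desalted, and fully treated. Use independent cultures, and choose a line only if its lead exceeds the scatter between preparations.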